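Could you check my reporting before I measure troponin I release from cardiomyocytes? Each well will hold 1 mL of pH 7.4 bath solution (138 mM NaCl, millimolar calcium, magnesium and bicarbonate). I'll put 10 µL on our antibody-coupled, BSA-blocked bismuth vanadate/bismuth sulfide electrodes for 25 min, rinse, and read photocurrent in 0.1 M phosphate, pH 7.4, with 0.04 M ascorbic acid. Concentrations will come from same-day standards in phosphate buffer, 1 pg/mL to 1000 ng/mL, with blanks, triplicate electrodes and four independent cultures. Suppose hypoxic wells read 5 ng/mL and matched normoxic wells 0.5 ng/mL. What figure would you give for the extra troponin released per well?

The main thing to weigh is that your samples are in bath solution while your standards are in phosphate buffer. A difference in antibody binding would scale your concentrations, and subtracting the normoxic value would not remove it. However, the bath is a simple saline at physiological pH with no added serum, which suits antibody binding, and every electrode is rinsed and read in the same electrolyte. I would expect at most a modest bias, far too small to create a tenfold difference. A standard spiked into bath solution would document the recovery.

Calcium and magnesium could also form phosphate deposits that block the surface and mimic bound protein. But 10 µL contains only tens of nanomoles of them, and the rinse removes nearly all of that before the electrode meets the phosphate. Neither that trace nor residual chloride should matter against a photocurrent supported by 0.04 M ascorbic acid.

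Both readings lie well inside your standard range, and their difference is 5 − 0.5 = 4.5 ng/mL. The 10 µL aliquot is undiluted, so it has the same concentration as the well and needs no correction, provided the standards are applied in the same way. The volume to multiply by is the 1 mL in the well.

I would report 4.5 ng of extra troponin I per well over the incubation period, from 5 ng under hypoxia against 0.5 ng under normoxia, a tenfold level. State the collection time, and describe it as immunoreactive troponin I in the bath, calibrated against standards in phosphate buffer.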